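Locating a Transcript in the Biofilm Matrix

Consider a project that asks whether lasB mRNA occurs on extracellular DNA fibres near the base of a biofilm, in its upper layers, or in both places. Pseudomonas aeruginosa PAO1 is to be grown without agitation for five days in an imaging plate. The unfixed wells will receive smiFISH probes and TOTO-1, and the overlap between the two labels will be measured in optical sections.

Partly digest the biofilm before hybridisation, using 0.05–0.1 mg/mL bovine pancreatic DNase I for 30 minutes at 37°C. Although an undisturbed matrix seems the best material for a localisation study, its fibres yield no lasB signal in mature static PAO1 cultures. After digestion they become labelled, and the upper dose increases probe intensity approximately fivefold. The fibres may lose some brightness and continuity, but they can still be imaged. Improved access to mRNA complexed with DNA is the favoured, though unconfirmed, explanation.

Rinse away the enzyme and equilibrate for 15 minutes at 22°C in fresh 40% formamide in 1× SSC. Hybridise overnight at 37°C with probes pre-annealed to fluorescent FLAP oligonucleotides, then wash and apply 2 µM TOTO-1 for 15 minutes.

Image an undigested well and a digested, sense-probed well under the same conditions. The first shows native structure, and the second tests for binding to the gene's own DNA. Map the transcript in the digested wells, accepting fibre signal where it clearly exceeds the sense control.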